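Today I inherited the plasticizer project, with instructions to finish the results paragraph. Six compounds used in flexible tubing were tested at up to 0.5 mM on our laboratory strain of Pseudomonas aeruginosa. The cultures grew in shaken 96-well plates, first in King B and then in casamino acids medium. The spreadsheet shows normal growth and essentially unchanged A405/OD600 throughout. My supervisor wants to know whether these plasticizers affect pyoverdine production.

So far I can only write "no effect detected in microplate cultures." Switching medium left the vessel unchanged. If the wells lacked oxygen, control production may have been too restricted for inhibition to show. I could be missing anything from a modest drop to the loss of most of the pigment.

For a broader statement I need well-aerated cultures: 10 mL of King B in 100 mL flasks at 180 rpm. Nothing in the spreadsheet identifies likely responders, so all six go in at 0.5 mM. I'll split each of three independent inocula between flasks and plates, match the other conditions, and give both formats solvent controls. Growth curves will set comparable harvest points.

Plasticizers can cloud the medium, so I'll subtract compound-only blanks from supernatant A405 before dividing by density. Then I'll compare treated/control ratios, their confidence intervals, and the controls themselves across formats.

"No substantial effect" requires both intervals to exclude a meaningful change. A flask-only response means reporting both and running flask dose responses. The oxygen explanation is unproven, so I'd vary flask fill before asserting it.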